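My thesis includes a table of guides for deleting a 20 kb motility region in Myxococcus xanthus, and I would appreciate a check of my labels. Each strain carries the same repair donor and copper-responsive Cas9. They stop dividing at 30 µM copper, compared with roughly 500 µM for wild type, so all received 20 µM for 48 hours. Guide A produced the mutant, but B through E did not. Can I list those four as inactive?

Cells can briefly survive far more Cas9 induction than they can grow under, so your negatives cover only the low end of the usable range. Guides B through E may simply need more Cas9. Before labelling them, wash uninduced cultures into fresh medium containing 150 µM copper, five times your arresting concentration. After one generation, about four hours, plate without inducer to allow recovery. Screen around 300 colonies per guide to catch frequencies near 1%. Rescue is not assured and the evidence for it is slim, so repeat 20 µM in parallel and report each condition separately.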